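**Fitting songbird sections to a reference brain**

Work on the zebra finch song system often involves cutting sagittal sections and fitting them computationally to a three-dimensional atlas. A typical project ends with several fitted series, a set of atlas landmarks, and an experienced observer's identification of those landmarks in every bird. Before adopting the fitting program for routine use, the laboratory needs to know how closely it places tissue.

Budget observer time for one additional, artificial series. Landmark mismatch in real birds contains the observer's own error, which may exceed the program's severalfold. Remarking does not uncover habitual misidentification, whereas a series with known geometry does.

1. Cut the atlas digitally at a realistic oblique angle and spacing, discarding incomplete end slices.
2. Rotate, shift and warp each slice as real sections are, and vary the contrast. Record the true section-to-atlas mapping G.
3. Locate each atlas landmark a at its true position s on the nearest slice. Confirm that G(s) falls within half a section interval of a.
4. Run the whole program with its normal settings to obtain T.
5. Collect the observer's marks h on the unfitted series, with transforms and results concealed.
6. Tabulate observer error |G(h) − a|, program error |T(s) − G(s)| and combined error |T(h) − a| in micrometres, alongside each bird's combined error.

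Real values close to observer error suggest that the test has reached its resolution. Much larger values call for inspection of overlays. Artificial sections are easier to fit than tissue, and evidence on the observer's usual share is thin, so each laboratory should measure its own.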